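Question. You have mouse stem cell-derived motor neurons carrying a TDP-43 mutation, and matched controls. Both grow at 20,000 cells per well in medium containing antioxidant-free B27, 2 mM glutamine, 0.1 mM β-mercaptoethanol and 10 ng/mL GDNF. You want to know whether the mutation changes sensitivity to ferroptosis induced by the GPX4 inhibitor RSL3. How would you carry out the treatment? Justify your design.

Model answer. A drug active at nanomolar levels will meet a supporting ingredient thousands of times more plentiful. Abundance can make up for weak reactivity, so such an ingredient may suppress the response being sought. For example, an ion channel purified with the stabiliser cholesteryl hemisuccinate can look the same with and without its ligand, probably because the stabiliser occupies the ligand's sites.

Here the candidate is β-mercaptoethanol (BME). It helps supply cysteine, and so seems irrelevant to a drug acting downstream. Nevertheless, it can mask RSL3 killing despite antioxidant-free B27, probably by quenching radicals. Both genotypes could survive, concealing a real difference. Findings vary between laboratories, so the design should measure this protection.

I would split each differentiation into arms with and without BME. For the latter, I would replace the medium fully and make the drug dilutions without BME, since adding an equal volume only halves it. After checking that vehicle-treated cells tolerate this, I would apply twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours, normalising each arm to its own vehicle wells and blanks. I would confirm rescue by 1 µM ferrostatin-1 and compare the genotypes by their BME-free EC50 values.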